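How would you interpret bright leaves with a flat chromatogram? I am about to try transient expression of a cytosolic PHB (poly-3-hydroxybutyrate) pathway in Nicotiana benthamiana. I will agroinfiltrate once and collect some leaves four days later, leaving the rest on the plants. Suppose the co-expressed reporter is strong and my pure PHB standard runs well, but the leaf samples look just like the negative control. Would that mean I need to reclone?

Calling the construct dead at that point could cost you a perfectly good clone. In these leaves a functioning cytosolic pathway can yield no detectable PHB on days 3–5, just when the reporter looks best. Evidence for that is limited and comes without a known detection limit, but your blank would not establish inactivity.

Use the leaves still on the plants. On day 5, infiltrate them again with the very same Agrobacterium mixture, then collect them on day 13. That schedule gives quantifiable PHB, though the timing may shift with your construct and assay. Put the negative controls through both rounds, and watch for tissue damage.

Don't skip either part without testing it. The polymer may just build up slowly, or the repeat may reach more cells or replenish the enzymes. Also, don't let an empty day-13 western put you off, as the enzymes can be undetectable under conditions that produce polymer.

If the late samples are flat too, process a PHB-spiked leaf. Troubleshoot the assay if the spike is missing, and turn to the construct only if it comes through.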